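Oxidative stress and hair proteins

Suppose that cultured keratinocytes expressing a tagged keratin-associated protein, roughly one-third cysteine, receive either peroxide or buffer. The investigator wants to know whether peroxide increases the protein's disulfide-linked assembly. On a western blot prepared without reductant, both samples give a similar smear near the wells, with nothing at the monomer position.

Matching smears leave the question open, since one disulfide can retain a subunit as effectively as five. Partial reduction should release the least tethered subunits first.

Divide thiol-blocked lysates among graded β-mercaptoethanol concentrations, provisionally 0, 1, 4, 10 and 30%, with equal protein and heating. The high doses matter because ordinary reducing buffer may leave such proteins partly assembled. Where the control shows both monomer and oligomer, compare oligomer/(monomer + dimer + oligomer). This measures reductant resistance, an indirect sign of crosslinking. Supporting evidence is limited, so confirm any difference in fresh cultures.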